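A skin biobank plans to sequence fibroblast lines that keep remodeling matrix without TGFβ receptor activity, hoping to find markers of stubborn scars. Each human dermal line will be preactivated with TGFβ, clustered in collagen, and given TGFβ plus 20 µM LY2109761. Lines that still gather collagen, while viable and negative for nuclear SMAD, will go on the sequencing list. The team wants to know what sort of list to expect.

The usual shortcut of sorting lines with one generous dose fails here, because that dose creates the behavior being selected.

Question 1. What will the list contain?

Expect it to include lines that still need the receptor. At 20 µM, LY2109761 induces remodeling in such clusters through MEK–ERK, even without added TGFβ. The marker search would therefore start from wrongly labeled samples.

Question 2. Won't the SMAD and viability requirements exclude those lines?

They won't. Cells are viable and SMAD is silent both at 20 µM and at 2 µM, where remodeling is suppressed.

Question 3. How should the lines be chosen?

Measure remodeling across threefold dilutions from 20 µM to under 1 µM, adding drug 90 minutes before TGFβ and scoring at 72 hours. Include drug-only wells and equal DMSO, at most 0.2%. Inspect individual doses for lost suppression, and drug-only wells for activity above vehicle. Where no dose works, check SMAD blockade and widen the series. Rank lines for sequencing by the remodeling left at 2 µM relative to vehicle.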